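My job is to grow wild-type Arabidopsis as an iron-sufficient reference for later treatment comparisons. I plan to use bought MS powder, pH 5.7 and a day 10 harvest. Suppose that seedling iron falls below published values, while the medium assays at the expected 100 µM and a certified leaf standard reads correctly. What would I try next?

I would still be trusting a label for the rest of the mixture. Whatever a manufacturer leaves unspecified or uncontrolled shifts all my samples together. Pesticide testers face this when an understrength pack makes every carefully weighed dose too low.

My powder's iron would be on target, though, so I should think about extras. Commercial MS can include citrate, 50 µM in one case, which the standard formula omits and elemental analysis misses. It can lower seedling iron, so I could set the reference too low.

I would request the full composition and make a baseline from individual salts, adding 0, 50 or 100 µM citrate at equal pH. I'd grow three pools on each, beside the premix. If citrate is responsible, iron should rise without it and fall back at the premix's concentration. The citrate-free plants would be my reference.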